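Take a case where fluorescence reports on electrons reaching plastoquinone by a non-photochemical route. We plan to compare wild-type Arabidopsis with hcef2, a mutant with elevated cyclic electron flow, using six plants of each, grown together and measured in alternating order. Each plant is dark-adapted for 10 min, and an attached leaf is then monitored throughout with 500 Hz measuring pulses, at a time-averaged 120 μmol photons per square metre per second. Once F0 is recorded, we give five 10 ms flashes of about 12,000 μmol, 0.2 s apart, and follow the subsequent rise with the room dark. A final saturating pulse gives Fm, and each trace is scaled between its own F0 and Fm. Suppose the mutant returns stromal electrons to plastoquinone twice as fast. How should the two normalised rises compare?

The rise reports reduced QA, whatever supplied the electrons, so we need to follow both sources. Stromal donors feed plastoquinone, which equilibrates with QA, but PSII also delivers electrons from water whenever it absorbs light. Your measuring beam averages 120 μmol photons per square metre per second, about an ordinary growth light for Arabidopsis. The leaf is therefore illuminated throughout, however dark the room is.

As a rough estimate, 40 to 50 μmol of those photons reach about 1 μmol of PSII per square metre each second, giving tens of excitations per centre per second. Dark reduction of plastoquinone is probably around one electron per centre per second or less. The beam would have to be at least a hundred times weaker for that route to compete. It also drives PSI, draining the pool towards ferredoxin and a Calvin cycle that is still activating, and builds a proton gradient that quenches fluorescence. Your F0 will already include closed centres, and the final Fm may be quenched, particularly in hcef2, so scaling will not cancel these effects.

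Ten minutes of darkness might also leave some QA reduced in the mutant, raising its baseline. That offset is probably small beside the closure caused by the beam, and longer adaptation would not rescue the measurement.

I would expect both genotypes to show transients dominated by the measuring light, with broadly similar rises and no twofold difference attributable to stromal electron return. Any separation could reflect quenching or downstream electron use. Lower the pulse frequency and intensity to an average of roughly 0.1 μmol or less, and confirm that F0 stays flat and that halving the beam again leaves the normalised kinetics unchanged. Also leave the beam off for varying intervals after the flashes. Only a rise that develops during those dark gaps can be assigned to non-photochemical reduction.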